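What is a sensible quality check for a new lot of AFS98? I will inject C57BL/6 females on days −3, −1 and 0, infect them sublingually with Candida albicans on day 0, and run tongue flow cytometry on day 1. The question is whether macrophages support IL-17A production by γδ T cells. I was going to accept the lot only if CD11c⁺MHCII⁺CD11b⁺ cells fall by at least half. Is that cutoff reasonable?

Your gate has no Langerin in it, and in a day 1 infected tongue that marker identifies the cells this schedule removes. Expect Langerin⁺ dendritic cells to be depleted and total Langerin⁻ macrophage-like cells to show no clear fall. Your cutoff could reject perfectly good antibody.

Plot Langerin against CD11b on live CD45⁺CD11c⁺MHCII⁺ events. Don't substitute CD64 as a macrophage marker, because Langerin⁺ cells are also CD64-high in uninfected tongue. Use counting beads to get separate per-tongue numbers for Langerin⁺ cells and, within each Langerin⁻ subset, Ly6C⁻CCR2⁻ residents and Ly6C⁺CCR2⁺ recruits.

Compare these with infected, isotype-injected mice, as Candida alone reduces Langerin⁺ numbers. Include uninfected mice with and without AFS98 too, since recruits can come to look like residents. Falling residents mean broad depletion, while steady residents mean the loss is selective within that gate.

You should also expect fewer IL-17A⁺ γδ T cells, but that won't establish a macrophage role, and pinning it on the dendritic cells takes a Langerin-specific tool. For the lot itself, accept it if Langerin⁺ counts clearly fall below those of the infected controls.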